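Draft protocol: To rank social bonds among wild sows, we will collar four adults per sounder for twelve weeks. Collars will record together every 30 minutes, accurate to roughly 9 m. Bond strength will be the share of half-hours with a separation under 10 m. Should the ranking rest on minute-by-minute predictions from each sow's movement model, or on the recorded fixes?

Comments: The first option measures togetherness using paths that are estimated in isolation. Smoothing moves each path a little, and nothing makes neighbours move alike, so a narrow proximity test can fail where the observations passed it.

This probably explains why interpolated rates can fall among group-mates, even when any close minute counts. Your error nearly equals your threshold, and the most devoted sows have the most contacts at stake, so strong bonds could be ranked too low. Start from the recorded fixes, and check the predictions against them as follows.

1. Calculate each pair's raw rate.
2. Reduce the predicted contacts to half-hour windows and recalculate.
3. Tally gains and losses pair by pair, examining predicted separations at recorded contacts.
4. Repeat at 5 and 15 m.
5. Present both rates wherever interpolation removes contacts, and flag any ranks that change.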